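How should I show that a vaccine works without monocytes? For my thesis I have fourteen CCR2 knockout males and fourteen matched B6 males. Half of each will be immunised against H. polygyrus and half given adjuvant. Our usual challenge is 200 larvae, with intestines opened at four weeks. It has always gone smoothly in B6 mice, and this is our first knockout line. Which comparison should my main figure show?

Most people would plot four groups and test whether the vaccine effect differs by genotype. The trouble is that you may have only three groups at four weeks. The larvae develop within the bowel wall and break out around days 7–9, and unimmunised CCR2 knockouts can die with intestinal bleeding at that stage. Immunised knockouts survive and get rid of their worms. Your experience with B6 mice would not reveal this.

Build the figure around immunised knockouts versus immunised B6, and give the difference in worm burden with a confidence interval. The adjuvant B6 mice show that your larvae were infective.

Before committing the cohort, try the challenge in a few unimmunised knockouts. There is little evidence on how often they die, and your colony, microbiota and dose could matter. Settle humane endpoints with your vet, then follow weight, pallor, posture and blood in the faeces closely from day 6 to day 10. Log each casualty and look for bleeding in its gut.

If the pilot mice deteriorate, move that group's harvest to days 5–6 and add matched comparators. You will learn about larval establishment and recruited cells, but not expulsion, since immunised and control mice carry similar numbers even on day 7. Fewer larvae for everyone might save the late comparison, but that needs a separate pilot.

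At the final harvest, inspect the wall for live worms as well as the lumen, and confirm that the knockouts have fewer intestinal monocytes. Work out protection as 1 − (immunised mean / control mean), saying so if you borrow the B6 control mean. Put a survival panel next to the counts. A missing group is unavailable rather than zero, and a couple of survivors may be unrepresentative. Keep the interaction test only if all groups remain nearly complete.

If both immunised groups are almost worm-free, CCR2 is unnecessary for clearance, though other macrophages could still be involved.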